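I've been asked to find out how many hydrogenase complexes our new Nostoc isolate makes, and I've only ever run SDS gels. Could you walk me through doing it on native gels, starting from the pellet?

I'd run blue native PAGE, stain one lane for hydrogenase activity and blot its twins. Nostoc may have uptake (Hup) and bidirectional (Hox) enzymes, so include cells grown without combined nitrogen to induce Hup.

1. Resuspend the pellet in 50 mM Bis-Tris pH 7, 50 mM NaCl and 10% glycerol with protease inhibitors and DNase. Work cold and anaerobically, without SDS or boiling.
2. Bead beat, checking microscopically that heterocysts break, and clear at 3,000 g.
3. Add 1% dodecyl maltoside for 30 minutes, then spin at 20,000 g for 20 minutes.
4. Add Coomassie G-250 to 0.25% and load 50 to 100 µg per lane (200 to 400 µg if the enzyme is scarce) on a 4–16% gel beside native markers.
5. Run at 150 V for about two hours, switching to dye-free cathode buffer a third of the way down.
6. Incubate in a sealed bottle of anoxic pH 7 buffer with 0.5 mM benzyl viologen and 1 mM triphenyltetrazolium chloride under 100% hydrogen, gassed at a vented station away from flames. An anaerobic chamber's few percent hydrogen may leave even a major complex unstained, so you could undercount. Red bands take minutes to overnight. Include a nitrogen-only control.
7. Blot the spare lanes for HoxH and HupL.

Photograph the gel before staining, since phycobiliproteins can pass for bands. One enzyme can give several bands, so identify them by MS before counting. If activity is weak, try clear native PAGE.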